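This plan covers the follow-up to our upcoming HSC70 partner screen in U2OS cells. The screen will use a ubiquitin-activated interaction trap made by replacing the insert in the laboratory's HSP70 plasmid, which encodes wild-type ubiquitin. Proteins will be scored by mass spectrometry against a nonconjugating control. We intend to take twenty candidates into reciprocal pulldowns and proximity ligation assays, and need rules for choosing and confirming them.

Before any samples are collected, the HSC70 trap will be rebuilt with arginine at ubiquitin residue 48 (K48R). As drafted, the screen would leave practically nothing to validate. In these cells the wild-type fusion gives almost no significant partners, whereas K48R gives from hundreds to upward of a thousand. The parent plasmid is a poor guide, since HSP70 tolerates either form. Whether the loss reflects degradation or weak expression or conjugation, the same rebuild is called for.

The nonconjugating control, which lacks the terminal diglycine, will also carry K48R. Both plasmids will be sequenced, and bait expression and conjugate formation will be checked by blot.

Significant proteins will be ranked by enrichment over that control and agreement among replicates. The top twenty with usable antibodies will be retested in fresh trap purifications, then by reciprocal pulldown and proximity ligation with endogenous HSC70. Confirmation will require repeat capture and support from at least one independent assay.

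Antibodies will be ordered once the K48R screen has supplied the ranked list.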